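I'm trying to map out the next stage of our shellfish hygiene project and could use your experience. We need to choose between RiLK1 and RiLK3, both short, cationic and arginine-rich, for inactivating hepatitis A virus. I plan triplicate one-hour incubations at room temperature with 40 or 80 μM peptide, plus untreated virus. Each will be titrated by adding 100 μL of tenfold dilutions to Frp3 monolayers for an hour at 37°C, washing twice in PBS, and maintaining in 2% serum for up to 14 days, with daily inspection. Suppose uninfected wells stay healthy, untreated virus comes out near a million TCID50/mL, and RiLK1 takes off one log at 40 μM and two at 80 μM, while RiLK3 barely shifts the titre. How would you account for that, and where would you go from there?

Treated inocula contain peptide while the control does not, so cell damage or altered susceptibility would not cancel, and healthy peptide-free wells would not exclude either. What matters, however, is the concentration where the endpoint is read. With 100 μL inocula, 10⁴ TCID50/mL reaches its endpoint near the thousandfold dilution, leaving roughly 80 nM peptide. At 10⁵ TCID50/mL, the 40 μM treatment leaves about 4 nM. Such peptides generally need micromolar levels to harm cells, and exposure lasts only an hour before washing. Any toxicity in the first wells would therefore not set the titre.

Handling and room-temperature decay are shared with untreated virus and should cancel. Peptide-induced clumping would not, but a two-log loss would need roughly a hundred infectious particles per clump, surviving dilution. The inactivity of the similarly cationic RiLK3 argues against simple charge-driven aggregation.

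The likeliest account is a real, dose-dependent, sequence-specific action of RiLK1 on the virus, probably at the capsid, removing about 90% and 99% of infectivity. RiLK1 should go forward to contact-time and dose testing at realistic temperatures, in seawater and shellfish material, where salt, organic matter and proteases could weaken it.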